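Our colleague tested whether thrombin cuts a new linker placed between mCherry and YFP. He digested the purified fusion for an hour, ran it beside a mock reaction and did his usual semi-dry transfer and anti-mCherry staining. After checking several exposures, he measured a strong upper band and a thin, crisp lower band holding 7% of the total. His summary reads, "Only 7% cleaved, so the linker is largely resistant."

This blot cannot establish resistance. Free mCherry sometimes gives far less signal than the same amount of fusion, so a band this faint is compatible with roughly half being cut. Checking exposures would not reveal that.

He should reblot both reactions with anti-GFP and compare product/(product + precursor) between antibodies. A much higher YFP value would point to missed mCherry. He should also measure FRET loss in solution, scaled from mock to complete digestion, because both fragments might blot poorly. For now, his summary should read, "Product is 7% of the signal, and cleavage may be far greater."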